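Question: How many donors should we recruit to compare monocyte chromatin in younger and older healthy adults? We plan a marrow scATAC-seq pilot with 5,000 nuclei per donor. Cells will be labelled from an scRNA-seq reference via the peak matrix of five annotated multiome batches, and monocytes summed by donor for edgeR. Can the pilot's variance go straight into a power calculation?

Best answer: That variance depends on an earlier step, where you classify individuals from a long list of features, each rarely observed. Such lists can carry more sampling noise than usable detail, and the classification mistakes pass into every group summary.

Your rarely observed features are the peaks. Other cells wrongly called monocytes could dilute an age effect, and contamination that differs between donors could inflate the variance. You might then recruit extra people to overcome a labelling problem.

Settle the labels first. For broad types in healthy marrow, gene activity scores can give fewer errors than peaks, despite the bridge letting you use either. This is probably because pooling relieves sparsity enough to make up for dropping distant enhancers. Count fragments across the gene body and 2 kb upstream, process bridge and pilot the same way, and use these scores as the bridge's ATAC modality.

The size of the gain isn't well established, so rotate your five batches as the bridge, predict the rest from ATAC alone, and compare mean per-type error. Label the pilot with the better input, then sum the monocytes' peak counts and estimate your variance from those.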